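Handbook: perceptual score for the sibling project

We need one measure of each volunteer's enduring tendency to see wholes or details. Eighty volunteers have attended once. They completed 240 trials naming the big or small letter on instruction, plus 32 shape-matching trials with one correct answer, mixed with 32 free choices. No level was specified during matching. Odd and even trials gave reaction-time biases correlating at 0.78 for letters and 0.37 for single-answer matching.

1. Adopt matching provisionally. Undirected bias appears far more stable over time and can retest near 0.7, even when scored by reaction time.
2. Expect letters to retest around 0.3-0.4. Their 0.78 probably includes the day's temporary state, which both halves share.
3. Do not treat 0.37, or its corrected value of 2h/(1+h) = 0.54, as a ceiling. With eight trials at most per median and eighty people, it is too uncertain.
4. Recall volunteers after a week and compare retest correlations, because the matching reaction-time forecast has limited support.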